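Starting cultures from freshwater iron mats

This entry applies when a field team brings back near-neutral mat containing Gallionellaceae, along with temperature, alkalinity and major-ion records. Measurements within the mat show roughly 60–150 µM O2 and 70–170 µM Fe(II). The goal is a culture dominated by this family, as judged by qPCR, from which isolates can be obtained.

Such readings arise where flowing water continually delivers both iron and oxygen. Reproduce them wherever cultured cells collect.

1. Copy the site's major ions, pH and alkalinity, because generic medium enriches less well. Add 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals.
2. Solidify 1–2 mL of 0.5% agarose medium in a 10 mL tube to make an FeS-free floor.
3. Autoclave equal volumes of FeS suspension and medium with 1.3% agarose. Set 0.5–0.8 mL on one side at 45°, leaving some floor exposed. This shelf matters most, since cells sink with their oxides and FeS is nearly anoxic.
4. Add 4 mL of liquid medium, since semisolid overlays undersupply both substrates. Cap under air, because oxygen falls toward the bottom.
5. Track shelf O2 and Fe(II) in blanks for two weeks. Change plug size or liquid depth if they miss field values.
6. Add 100 µL of 10^-4 to 10^-6 dilutions, incubate dark at site temperature for 14 days, and assay shelf precipitates.
7. Compare cultures with the source community, because few sites have been tried and dominant lineages can be missed.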